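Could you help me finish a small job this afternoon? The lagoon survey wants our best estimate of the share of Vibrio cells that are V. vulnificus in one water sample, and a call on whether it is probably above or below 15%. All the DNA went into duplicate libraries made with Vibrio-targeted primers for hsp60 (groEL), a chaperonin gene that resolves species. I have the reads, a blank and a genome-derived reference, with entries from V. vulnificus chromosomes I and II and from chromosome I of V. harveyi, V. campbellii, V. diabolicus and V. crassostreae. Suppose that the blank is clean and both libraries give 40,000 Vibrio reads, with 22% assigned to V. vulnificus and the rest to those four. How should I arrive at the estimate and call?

Taken directly, the reads give 22%, but that is a cell share only if every species supplies equal amplifiable copies per cell. The clean blank argues against contamination, and sampling error at 40,000 reads is only about 0.2 percentage points. Agreement between libraries cannot exclude a bias common to both.

The primers copy any matching template, and the reference lists hsp60 on both V. vulnificus chromosomes but only on chromosome I of the other species. Those two entries belong to the same cell, so a species total can count it twice. With equal amplification, 8,800 reads represent 4,400 cell equivalents against 31,200 for the others. The share is then 4,400 divided by 35,600, or 12.4%.

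That correction would cancel if the other species were also counted twice. Second groEL copies do occur in other vibrios, so absence from the reference does not prove absence from the genome. However, those copies are generally quite divergent, and their reads should not pass as close matches to chromosome I entries.

The same divergence could undermine simple halving, because the primers may amplify the second V. vulnificus copy poorly. Growing vibrios also tend to carry more copies of regions near the chromosome I origin. No DNA remains for calibration, but the existing reads can show how much each locus contributed, and comparing the same locus across species avoids assuming an even split.

The calculation to run is therefore to separate the reads by close match to individual reference entries, set aside chromosome II, and divide V. vulnificus chromosome I reads by all chromosome I reads. If the other species retain 31,200, exceeding 15% requires about 5,500 reads, or 63% of the present V. vulnificus total. That tally should replace the provisional figure, and would reverse the call if it passes this mark.

Until it is in, the best estimate is about 12% of Vibrio cells, and the call, with moderate confidence, is probably below 15%.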